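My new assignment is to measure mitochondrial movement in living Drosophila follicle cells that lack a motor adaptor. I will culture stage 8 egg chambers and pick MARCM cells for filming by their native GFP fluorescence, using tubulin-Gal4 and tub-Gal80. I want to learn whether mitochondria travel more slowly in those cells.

Green follicle cells are not necessarily mutant. One actin-Gal4/tub-Gal80 stock set shows apparent leak from stage 6 in fixed, antibody-amplified samples. Whether that extends to my driver and live fluorescence is unsettled, but filming normal cells would blur any slowdown. I'll therefore image FLP-free controls with equal Gal80 dosage and identical treatment. If they're dark at stage 8 while experimental chambers show clones, I'll film green cells. If not, I'll use nuclear marker loss, dissect with needles, avoid pipetting live chambers and reject damaged patches that could imitate clones.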